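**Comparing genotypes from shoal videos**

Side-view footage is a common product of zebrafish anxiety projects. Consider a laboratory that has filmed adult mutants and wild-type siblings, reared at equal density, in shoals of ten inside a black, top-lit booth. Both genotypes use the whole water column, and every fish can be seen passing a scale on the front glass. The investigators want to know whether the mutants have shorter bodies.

The booth footage is suitable. Enclosure matters when the outcome is swimming depth, because it can hide bottom-dwelling or reveal surface-dwelling in mutants while leaving wild types unchanged. Such questions require both exposed and enclosed recordings. Here the outcome is body length, which a few minutes of shelter cannot alter.

Select frames in which each fish is straight and side-on beside the scale. Measure from the snout to the base of the tail fin, average within shoals, and report the difference between genotypes with its confidence interval.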